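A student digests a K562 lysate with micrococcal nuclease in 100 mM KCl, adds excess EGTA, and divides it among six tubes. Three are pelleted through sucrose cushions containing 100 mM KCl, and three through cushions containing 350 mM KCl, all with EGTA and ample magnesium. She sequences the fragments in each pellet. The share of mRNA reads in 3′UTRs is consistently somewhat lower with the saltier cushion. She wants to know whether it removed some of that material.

A fragment is counted only if it survives digestion and is then recovered. For either region, therefore:

reads ∝ starting amount × survival × recovery.

Dividing 3′UTR reads by coding reads cancels sequencing depth. Call that ratio R. Comparing the cushions gives:

R(350)/R(100) = change in relative survival × change in relative recovery.

The survival term matters when salt differs while the nuclease is working. Footprints in 3′UTRs tend to withstand salt yet are easily digested, so mild digestion at 350 mM can leave a larger share than at 100 mM. Laboratories differ on this, and anyone varying digestion salt should check with a split-lysate titration.

Here, all six tubes came from one digest, and EGTA stopped the calcium-dependent enzyme before the salt changed. The survival term equals one, leaving only recovery.

She can read this as an ordinary wash. She should average R for each cushion and calculate 1 − R(350)/R(100), with uncertainty from the replicates. That is the fraction of 3′UTR material lost relative to coding material, although it does not identify what protected it.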